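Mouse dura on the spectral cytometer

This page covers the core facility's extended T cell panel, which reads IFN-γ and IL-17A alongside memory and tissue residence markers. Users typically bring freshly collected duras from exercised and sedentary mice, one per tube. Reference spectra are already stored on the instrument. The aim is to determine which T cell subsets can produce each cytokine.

1. Leave the membrane undissociated for its four-hour, 37°C incubation with PMA, ionomycin and brefeldin A. Conventional stimulation in suspension reportedly leaves markedly fewer dural cells alive, and splitting those among subsets makes percentages especially unstable.
2. Follow with collagenase D and DNase I for half an hour at 37°C, because staining and acquisition require single cells.
3. On first use, run matched tissue in the opposite order too, and compare viable cell numbers and cytokine signal. The evidence for better survival is only one lab's qualitative finding.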